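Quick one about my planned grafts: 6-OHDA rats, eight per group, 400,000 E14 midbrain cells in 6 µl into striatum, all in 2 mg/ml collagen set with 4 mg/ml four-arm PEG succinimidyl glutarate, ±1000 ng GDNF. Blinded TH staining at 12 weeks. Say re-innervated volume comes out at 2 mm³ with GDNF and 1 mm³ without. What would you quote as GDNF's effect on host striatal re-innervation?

Let's start with what the axons have to cross. We inject 6 µl, or 6 mm³, which is more than either re-innervated volume, so could the fibres simply be trapped in gel? That bolus holds only 12 µg of collagen and 24 µg of PEG, making it over 99% water. It should compact, its ester cross-links hydrolyse, and cells remodel the collagen over days to weeks. Even as an intact sphere, its radius would be only about 1.1 mm. At a rough 0.1 mm per day, axons cover that in under two weeks, and we allow twelve. Trapping would have to persist for most of the experiment, which is unlikely in so dilute a gel, and both groups get the same one.

Next, we can ask whether GDNF runs out. We supply roughly 30 pmol of dimer, initially about 5 µM, far above what its receptors need even if the cross-linker tethers or inactivates much of it. It will probably be gone long before staining, but most grafted neurons die in the first week, when it is available. An early rescue can leave a lasting difference. That brief exposure also makes sprouting of spared host fibres a less likely source of a whole extra cubic millimetre, given a near-complete lesion.

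We would quote a twofold increase in re-innervated volume, meaning 100% or 1 mm³ more than cells in gel alone, measured outside the graft core. TH cell counts would tell us whether that reflects more surviving neurons or more outgrowth per neuron.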